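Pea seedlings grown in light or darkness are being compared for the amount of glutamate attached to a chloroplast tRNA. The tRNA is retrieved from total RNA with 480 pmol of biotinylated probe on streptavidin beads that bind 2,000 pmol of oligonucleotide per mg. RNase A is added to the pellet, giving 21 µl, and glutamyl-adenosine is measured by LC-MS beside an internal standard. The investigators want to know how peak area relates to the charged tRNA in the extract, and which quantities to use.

A molecule is counted only if it is first caught and then freed into solution. Therefore:

Product = charged tRNA supplied × fraction captured × fraction released.

Only an aliquot is spiked with standard, so product is proportional to (combined 2′ and 3′ areas ÷ standard area) × (whole supernatant volume ÷ aliquot volume).

Bead mass affects both fractions. Capture rises until the probe is bound and then levels off. Release can fall as beads crowd a small digest, whether through slower cleavage, adsorption or trapping. Beyond the plateau, a precautionary doubling thus gains almost nothing and can cut product two- to threefold.

The best mass should consequently lie near the start of the plateau. With a modest allowance, mass = 1.25 × probe ÷ capacity = 1.25 × 480 ÷ 2,000 = 0.3 mg. The term left to increase is the tRNA supplied, although returns may be less than proportional.

The release curve is poorly known, so measure 0.15, 0.3 and 0.6 mg in triplicate from one extract and take the lowest near the maximum. Give both seedling groups identical bead and RNA amounts, so that recovery is comparable.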